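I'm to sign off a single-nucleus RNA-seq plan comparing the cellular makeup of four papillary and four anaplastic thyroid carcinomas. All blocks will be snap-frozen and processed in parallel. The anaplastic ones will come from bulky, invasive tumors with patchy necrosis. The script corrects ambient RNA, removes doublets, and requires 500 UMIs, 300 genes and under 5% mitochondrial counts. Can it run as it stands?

One standard will be applied to two unlike materials, before I see what it rejects. That sounds fair, but if real cases in one group tend to miss the standard, that group takes nearly all the losses. I remember this from mammary progenitors: count only the organoids big enough to see, and a population making small clones appears to have fewer progenitors. The mistake emerges when the apparently empty wells are replated.

My empty wells are the profiles above 5%. Anaplastic tissue that was dying in the patient can give high mitochondrial fractions despite good RNA, and those nuclei can include much of the malignant compartment. I could lose most of an anaplastic sample and report the distortion as a difference between tumor types.

So the script needs changing. I'll keep the count floors, move the ceiling to about 50% (a thinly tested value), and tabulate each sample's losses at 5%, 10% and 20%. After regressing out mitochondrial percentage, I'll subcluster any remaining mitochondria-rich group for lineage and inferred copy number. I also want RINs of at least 7 and adjacent sections stained for cleaved caspase-3, to distinguish death in the tumor from our handling. Supported populations will stay, low-complexity clusters without a lineage will go, and I'll run the comparison with and without the mitochondria-rich nuclei.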